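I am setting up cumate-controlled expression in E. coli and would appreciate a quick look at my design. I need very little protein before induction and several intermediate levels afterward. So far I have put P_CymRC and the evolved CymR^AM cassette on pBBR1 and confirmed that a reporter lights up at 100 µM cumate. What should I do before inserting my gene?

Change two repressor residues first. Although the evolved version seems the natural choice, its S110G and A171V substitutions make this plasmid system leakier and compress the response toward low doses. Return position 110 to serine and position 171 to alanine, leaving the engineered promoter and remaining optimized codons intact.

Compare this hybrid with the evolved and canonical circuits on your backbone, using solvent alone and a few micromolar to 200 µM cumate. Check uninduced protein by western blot. Expect the hybrid to be tightest, although evidence covers only pBBR1 in two species.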